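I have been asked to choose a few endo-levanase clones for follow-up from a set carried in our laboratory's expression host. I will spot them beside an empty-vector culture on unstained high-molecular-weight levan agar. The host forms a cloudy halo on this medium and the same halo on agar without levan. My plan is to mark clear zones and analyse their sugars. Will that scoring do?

I need to consider whether ignoring cloudiness would lose useful information. It does with E. coli BL21(DE3) expressing BT1760, where an active culture can produce a turbid halo containing levan fragments without clearing the agar. But turbidity deserves a score only when it depends on both levan and active enzyme.

Our host makes the same halo with no levan present. A cloudy ring here therefore cannot by itself indicate levan digestion, and counting such rings would fill my shortlist with cultures that had simply grown.

I will mark clear zones as planned and cut plugs from them, from distant agar and from beside the empty-vector spot. After melting the plugs, I will compare their sugars by thin-layer chromatography. A ladder of oligosaccharides found only in the candidate's zone will indicate endo-cleavage. A lack of clearing does not prove inactivity, so any other clone on which I need a verdict will get chromatography or a reducing-sugar assay.

For these plates, I will leave cloudiness unscored and follow up the clones confirmed by their products.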